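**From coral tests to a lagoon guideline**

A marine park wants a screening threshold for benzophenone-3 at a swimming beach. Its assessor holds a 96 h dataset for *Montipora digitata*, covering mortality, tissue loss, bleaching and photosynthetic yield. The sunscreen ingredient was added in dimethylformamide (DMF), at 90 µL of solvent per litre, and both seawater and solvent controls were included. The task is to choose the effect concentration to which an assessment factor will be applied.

A threshold inherits any confounding in its source data, and agreement between these controls cannot exclude it. All four recorded endpoints can stay unchanged at fifteen times the customary DMF limit of 100 µL/L. Yet doses under that limit can provoke ejection of the mesenterial filaments, the coral's digestive threads. Whether this stress shifts another chemical's toxicity is unknown, so no numerical correction is justified.

Ask whether ejection was scored. If it was not, or was commoner with solvent, mark the value as provisional and commission a solvent-free test:

1. Saturate seawater by stirring it with excess compound in glass for at least 48 h at test temperature.
2. After at least an hour of settling, pipette off the particle-free central 80% and prepare seawater dilutions.
3. Replace solutions at 48 h, analysing new and old water. Shorten the interval if losses exceed 20%.
4. Use mean measured concentrations when recovery lies outside 80–120%. Benzophenone-3 can fall short by a quarter to a half, making a nominal threshold too lenient.

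Apply the assessment factor to the lower of the bleaching EC50 and the LC50.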